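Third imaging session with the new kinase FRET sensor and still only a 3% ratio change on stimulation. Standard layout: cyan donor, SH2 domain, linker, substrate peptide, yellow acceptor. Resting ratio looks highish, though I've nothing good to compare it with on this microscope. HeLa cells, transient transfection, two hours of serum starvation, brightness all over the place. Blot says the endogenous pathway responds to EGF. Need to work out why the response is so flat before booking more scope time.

My best bet is that the sensor is already largely phosphorylated at rest, leaving little room to respond. That would fit a high acceptor/donor ratio, but you need a reference, so make the version with the substrate tyrosine changed to phenylalanine.

Meanwhile, one blot should separate the main causes. Compare transfected cells left untreated, given EGF (100 ng/ml, 5 minutes), given a kinase inhibitor (30 to 60 minutes), or given fresh pervanadate (100 µM, 15 minutes). Pull down the sensor with anti-GFP and probe for phosphotyrosine and GFP, which also shows whether it is intact.

- If phosphorylation starts high and EGF adds little, the sensor is saturated. A drop with inhibitor points to basal kinase activity, so starve overnight in 0.1% serum. Little drop suggests the SH2 domain is shielding the site from phosphatases, so weaken that interaction.
- If phosphorylation rises well with EGF, the problem is geometry or imaging. The fluorophores may sit close together in both states, which a long flexible linker such as the 116-residue EV linker often fixes. Check that they are monomeric variants too.
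- If only pervanadate works, the activated kinase isn't phosphorylating the sensor efficiently. Target it to the plasma membrane, if that is where your kinase acts, or use a better substrate.

Your variable brightness could be contributing, because bright cells can give intermolecular FRET and have more sensor than the kinase can handle. You can check this today by subtracting background from each channel in your existing movies, then plotting each cell's resting ratio and response against brightness. If dimmer cells respond better, use a third as much DNA and analyse a fixed brightness window.

When you return to the microscope, image at 37 °C every 30 seconds, include the phenylalanine mutant, and finish with pervanadate to find the ceiling. Bring an established sensor such as EKAREV as well. If that is also flat with EGF, check the filters and stimulus delivery before redesigning anything.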